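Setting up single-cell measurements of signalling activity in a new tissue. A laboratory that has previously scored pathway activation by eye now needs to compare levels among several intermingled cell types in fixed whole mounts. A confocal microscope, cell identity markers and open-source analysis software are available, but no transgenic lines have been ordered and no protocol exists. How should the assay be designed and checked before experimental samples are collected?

I would use a nuclear fluorescent transcriptional reporter, measured in individually segmented nuclei and validated in each cell type.

1. Choose the readout before ordering lines. Destabilised reporters follow recent activity, while stable ones suit weak signals. The enhancer matters too: in the fly midgut, Su(H)GBE-lacZ misses weak stem cell Notch activity that E(spl)mβ-lacZ detects, so pilot more than one reporter in your tissue. A validated antibody against the activated effector avoids transgenics, and target gene smFISH provides an independent check.
2. Allocate channels to DAPI, reporter and identity markers, ideally adding a constitutive reference.
3. Standardise preparation, starting with 4% formaldehyde for 30 minutes, antifade mountant and spacers. Check that antibodies penetrate fully.
4. Acquire 12- or 16-bit stacks at 0.5 to 1 µm steps, locking settings so the brightest positive control stays unsaturated.
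5. Segment on DAPI with Cellpose or StarDist, since segmenting on the reporter loses negative cells. Check about 100 nuclei per type by hand.
6. Measure background-subtracted mean intensity and plot it against depth and nuclear volume, because attenuation and ploidy can mimic cell type differences. Normalise only to a reference that is comparable between types.
7. Pilot about five animals each of reporter-negative, untreated, inhibited and activated conditions, plus single-colour controls for bleed-through.

Proceed when each cell type responds as expected, the weakest signal you need exceeds its inhibited baseline, and the pattern repeats on another day. Use the pilot variance to set sample size, treating animals as replicates, then freeze the pipeline and include controls in every batch.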